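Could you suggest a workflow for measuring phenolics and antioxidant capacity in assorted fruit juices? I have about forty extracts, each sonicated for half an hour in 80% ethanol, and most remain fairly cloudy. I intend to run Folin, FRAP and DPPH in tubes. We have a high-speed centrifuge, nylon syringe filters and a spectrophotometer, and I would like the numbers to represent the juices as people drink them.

Save the filters for the end. Shake each extract, react an aliquot with its solids, then filter at 0.22 μm and read promptly, keeping timing and handling identical for standards and blanks. Spinning or filtering beforehand can throw away reactive material, costing up to about a third for Folin and FRAP, though probably much less for DPPH. Those sizes are not established for most juices, so try both orders on a few of yours. Also compare filtered and unfiltered reacted standards, since dye retained by nylon would inflate your DPPH activity.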